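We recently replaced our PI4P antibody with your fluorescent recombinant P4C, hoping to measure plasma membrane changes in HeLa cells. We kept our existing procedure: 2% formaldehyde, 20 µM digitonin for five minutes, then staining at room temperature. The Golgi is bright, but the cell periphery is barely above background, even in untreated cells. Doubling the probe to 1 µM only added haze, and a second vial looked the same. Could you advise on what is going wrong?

The likeliest cause is the staining procedure. Light fixation and digitonin at room temperature show Golgi PI4P well but preserve the plasma membrane pool poorly. Your bright Golgi and matching second vial suggest that the probe is working.

Switch to stronger fixation and cold saponin. Unlike the antibody, P4C labels the plasma membrane, Golgi and endosomes together under these conditions, so you won't need a separate Golgi procedure.

Fix in 4% formaldehyde with 0.2% glutaraldehyde, prewarmed to 37°C, for 20 minutes at room temperature, then rinse twice and quench for 20 minutes in PBS containing 50 mM ammonium chloride. Move the cells onto ice and wash with cold 10 mM PIPES pH 7.2, 10 mM NaCl and 1 mM MgCl2.

Return to 500 nM probe, and block, permeabilise and stain together for 45 to 60 minutes on ice in the same buffer with 0.5% saponin and 5% BSA. Wash three times cold, then postfix in 2% formaldehyde for ten minutes on ice and ten at room temperature. Even brief warming before postfixation can spoil the staining, so chill the staining and wash solutions and work on a metal plate set in ice.

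To confirm the cause, run both procedures side by side. Include cells treated with 100 nM GSK-A1 for 30 minutes, which inhibits PI4KIIIα and should remove most of the plasma membrane signal while largely sparing the Golgi. A coverslip without probe will reveal any glutaraldehyde autofluorescence, which you can reduce with fresh 1 mg/ml sodium borohydride after fixation.

If the periphery still looks faint, take a confocal stack. HeLa cells are flat, so their plasma membrane often appears as an even sheet rather than a bright rim, and settings chosen for the Golgi can hide it. Set the exposure for the periphery and measure away from the nucleus.

Should fixed staining remain too weak to quantify, express GFP-P4C or tandem P4M at low levels and image live, ideally by TIRF.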